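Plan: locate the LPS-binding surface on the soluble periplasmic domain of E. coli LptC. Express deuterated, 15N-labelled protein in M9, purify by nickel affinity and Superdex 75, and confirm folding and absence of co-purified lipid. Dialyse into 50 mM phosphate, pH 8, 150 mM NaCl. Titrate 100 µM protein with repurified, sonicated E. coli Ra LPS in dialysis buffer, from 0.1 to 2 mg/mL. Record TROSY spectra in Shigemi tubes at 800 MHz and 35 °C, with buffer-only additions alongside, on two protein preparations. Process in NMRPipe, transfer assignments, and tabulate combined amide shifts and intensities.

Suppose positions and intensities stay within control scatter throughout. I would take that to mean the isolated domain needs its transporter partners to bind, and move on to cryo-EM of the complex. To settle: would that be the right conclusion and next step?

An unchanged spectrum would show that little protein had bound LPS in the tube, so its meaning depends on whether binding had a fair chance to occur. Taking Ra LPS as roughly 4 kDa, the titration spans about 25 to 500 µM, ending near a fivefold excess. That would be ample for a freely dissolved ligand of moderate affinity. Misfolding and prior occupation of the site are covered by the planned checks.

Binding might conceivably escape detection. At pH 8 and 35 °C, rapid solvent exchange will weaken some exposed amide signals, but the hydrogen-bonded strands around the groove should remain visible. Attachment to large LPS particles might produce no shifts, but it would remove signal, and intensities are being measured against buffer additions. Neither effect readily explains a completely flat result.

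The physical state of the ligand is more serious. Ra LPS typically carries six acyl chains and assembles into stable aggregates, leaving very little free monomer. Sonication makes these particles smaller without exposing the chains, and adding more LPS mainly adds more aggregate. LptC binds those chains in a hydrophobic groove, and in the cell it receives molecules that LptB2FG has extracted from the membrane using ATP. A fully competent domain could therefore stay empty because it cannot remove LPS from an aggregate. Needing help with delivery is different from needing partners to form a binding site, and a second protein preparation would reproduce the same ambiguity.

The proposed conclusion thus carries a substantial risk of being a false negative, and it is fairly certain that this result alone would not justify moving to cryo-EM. Would any other control warn of this failure? The folding and lipid checks establish that the protein is intact and empty. Buffer additions define the scatter, and repurification removes contaminants from the LPS without making it soluble. Intensities reveal protein attached to particles, but remain unchanged if the particles are simply inaccessible. Every check could therefore pass, because none varies the form in which the ligand is offered.

The feature to vary is the rough chemotype. Ra LPS has no O-antigen, the long hydrophilic chain that improves the dispersal of smooth LPS. Smooth LPS still aggregates, so its success does not follow from principle. It has been observed experimentally with E. coli transport proteins that smooth LPS can give small, localised shifts at about 0.8 mg/mL where rough LPS shows nothing, even in detergent. The evidence is limited and may not extend to every serotype.

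The next step should be the same titration with purified smooth LPS in detergent-free dialysis buffer. Begin at 0.1 mg/mL and, while intensities hold, continue to 0.8 mg/mL, or up to 2 mg/mL for weak shifts. Clustered shifts of even a few hundredths of a ppm would map the surface, while widespread signal loss would indicate binding without defining a site. Either would show that the domain can bind without its partners.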